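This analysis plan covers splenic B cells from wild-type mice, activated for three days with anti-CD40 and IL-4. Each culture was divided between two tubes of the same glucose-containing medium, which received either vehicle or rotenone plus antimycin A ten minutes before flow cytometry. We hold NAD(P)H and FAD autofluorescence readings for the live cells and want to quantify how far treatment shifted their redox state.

Most analysts would first calculate FAD/(NAD(P)H+FAD) from median intensities and read a drop as reduced respiration. That reading can fail with lasting defects: activated B cells with impaired mitochondrial DNA replication can retain near-resting NAD(P)H, raising their ratio. Reports vary between laboratories, so such mutants need checking against their own controls.

Our cells, however, are wild type and were inhibited for only ten minutes, so NADH should accumulate as usual. We will subtract each vehicle ratio from its paired treated ratio, report both signals, and interpret a decrease conventionally.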